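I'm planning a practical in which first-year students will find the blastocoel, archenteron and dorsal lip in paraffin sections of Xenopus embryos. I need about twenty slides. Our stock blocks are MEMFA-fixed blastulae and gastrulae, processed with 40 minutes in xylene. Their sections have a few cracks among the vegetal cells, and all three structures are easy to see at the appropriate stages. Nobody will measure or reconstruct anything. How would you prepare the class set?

A hasty verdict would reject these blocks for their cracks and cost you a fresh round of embryos that the class does not need. Clearing time does matter when yolk-rich early Xenopus embryos section too poorly for the job, as when a reconstruction needs an unbroken series. In that situation, practical experience favours 12–16 hours in xylene over a brief bath, despite the familiar warning about brittleness.

Your students only have to recognise three structures, and your blocks already show all three. A crack among the vegetal cells takes nothing away from that exercise, whatever produced it.

Cut the stock blocks at your normal thickness and mount a few neighbouring sections on each slide. Choose blastula sections that pass through the blastocoel, and gastrula sections near the midline for the dorsal lip and archenteron. Dewax, stain and coverslip as you always do, and tell the students that the cracks are preparation artefacts so that they do not draw them as cavities. Make the twenty slides from the blocks you have.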